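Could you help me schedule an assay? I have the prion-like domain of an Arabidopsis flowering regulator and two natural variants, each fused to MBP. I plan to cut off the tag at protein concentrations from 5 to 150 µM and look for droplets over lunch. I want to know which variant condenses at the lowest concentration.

Move the imaging to the next morning. Purified FUS prion-like domain can remain clear for about 10 hours after tag removal and then form droplets, so a clear well at lunchtime could still be above its threshold. Treat your plant domain's lag as unknown, with 12 hours as a starting value. Add protease at 8 pm, seal each chamber immediately against evaporation, and hold everything at 20°C. Image all three proteins at 8 am, and report each one's lowest droplet-forming concentration as its apparent threshold at 12 hours.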